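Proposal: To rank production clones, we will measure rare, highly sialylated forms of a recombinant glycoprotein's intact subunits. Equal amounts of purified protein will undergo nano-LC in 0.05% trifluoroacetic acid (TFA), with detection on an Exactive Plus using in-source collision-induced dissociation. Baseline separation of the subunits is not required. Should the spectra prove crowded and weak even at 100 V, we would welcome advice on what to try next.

Review: Differences in clone yield would ordinarily be suspected of causing weak spectra, but equal loading excludes them. My concern is how a failure at maximum setting would be read. When one way of removing a loosely bound contaminant is exhausted, people tend to decide that the remaining signals are real. Yet that control may simply deliver energy poorly, while another succeeds at a modest setting.

Here, crowding that survives 100 V could still be TFA adducts, which can remain at roughly 30% regardless of that voltage. Treating them as natural heterogeneity would misassign peaks and miss rare forms, and a good clone might be discarded.

The next step should be All Ion Fragmentation (AIF) at 10 eV, its lowest setting. Expect about 3% adducts and several times more signal, probably because energy transfer is better in the collision cell. The evidence covers one protein on one instrument, so verify this by tracking the 113.993 Da satellites.

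Do not spend runs halving TFA or blending it with difluoroacetic acid, as adducts persist either way. Since some overlap is acceptable, use 0.05% difluoroacetic acid alone with AIF, which should make them nearly undetectable. Because the ranking depends on sialylation, compare triplicates with and without AIF for increased loss of 291.095 Da before screening the clones.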